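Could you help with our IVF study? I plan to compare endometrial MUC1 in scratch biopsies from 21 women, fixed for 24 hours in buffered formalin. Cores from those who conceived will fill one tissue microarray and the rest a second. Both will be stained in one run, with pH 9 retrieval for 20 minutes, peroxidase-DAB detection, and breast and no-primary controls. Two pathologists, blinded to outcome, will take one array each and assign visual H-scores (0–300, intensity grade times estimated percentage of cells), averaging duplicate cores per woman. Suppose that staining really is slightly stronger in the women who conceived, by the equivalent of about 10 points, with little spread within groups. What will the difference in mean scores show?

Let's follow the tissue and see what differs between our groups besides conception. Formalin masks epitopes, alkaline retrieval can lift cores, and blood in scratch biopsies can develop DAB unless peroxidase is blocked. We treat both groups alike in one run, so these are unlikely to favour either. We do have two slides, though, and differences in section thickness or reagent coverage could shift one whole group by a few points, which matters when we are seeking ten.

Then we reach scoring, where one pathologist reads everyone who conceived and the other reads everyone else. How much disagreement would match our signal? If one calls just a tenth of the cells grade 3 where the other calls them grade 2, we already have 10 points. Systematic offsets of roughly 10–30 points are quite plausible by eye. Blinding doesn't align their thresholds, duplicate cores share the same reader, and our controls only show that the stain worked.

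So we measure the true 10 points plus a reader offset plus a slide offset. A 20-point reader offset would give us +30 or −10, depending on who took which array. With little spread within groups, either could look convincingly significant.

The difference in means therefore won't reliably show the true increase: it could be inflated, erased or reversed, and these scores can't tell us which. We should distribute both outcomes randomly across the arrays, have both pathologists score every core, and average their scores. If the arrays already exist, double reading still removes the reader confounding, although the slide effect remains.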